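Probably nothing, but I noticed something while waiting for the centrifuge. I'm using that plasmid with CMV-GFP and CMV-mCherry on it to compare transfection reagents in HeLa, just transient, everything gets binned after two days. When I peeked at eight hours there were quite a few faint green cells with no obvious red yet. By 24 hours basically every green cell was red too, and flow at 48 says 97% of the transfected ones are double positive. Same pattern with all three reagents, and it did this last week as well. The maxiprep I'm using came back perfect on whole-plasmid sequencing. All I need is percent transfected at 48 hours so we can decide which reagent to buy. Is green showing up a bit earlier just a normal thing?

Yes, that's normal. Common GFP variants mature faster than mCherry, so green becomes visible first even when both proteins are being made together. GFP is also brighter and easier to see by eye, which matters at eight hours when there is very little of either.

Red catching up by 24 hours and 97% double positives at 48 are just what you'd expect from a working plasmid. The remaining few percent are probably dim cells that clear one gate and just miss the other, so there's nothing to troubleshoot.

Go ahead with your 48-hour data. Use percent GFP positive among live single cells, with the same gate set on untransfected cells for all three reagents. If two come out close, buy on viability and cost per transfection.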